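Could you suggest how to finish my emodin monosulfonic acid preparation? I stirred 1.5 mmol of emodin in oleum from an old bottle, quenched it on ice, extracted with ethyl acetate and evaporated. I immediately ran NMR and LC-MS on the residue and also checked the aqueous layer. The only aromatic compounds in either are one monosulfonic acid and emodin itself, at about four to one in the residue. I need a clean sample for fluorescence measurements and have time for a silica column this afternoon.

Go ahead with the column. There is a reason to delay purification when fresh emodin crude contains di- and trisulfonated products. Those lose their additional groups over about three hours in acetonitrile/hexane at room temperature, all ending up as one monosulfonic acid, so waiting increases the amount you can isolate.

Your analyses show only product and starting material, and you have checked the water, where more highly sulfonated compounds could have hidden. There are no additional groups to remove. A holding period cannot sulfonate the leftover emodin, and any further desulfonation would cost you product. This is an ordinary separation.

1. Run a TLC plate in 10:1 ethyl acetate/ethanol with authentic emodin alongside the crude. Emodin should travel well ahead of the much more polar sulfonic acid.
2. Pack a silica column in ethyl acetate. Load the residue in as little solvent as possible, or adsorb it onto a little silica if it dissolves poorly.
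3. Wash the emodin through with ethyl acetate and save it for another batch.
4. Change to 10:1 ethyl acetate/ethanol to elute the product. Follow the fractions by TLC, and raise the ethanol content slightly if the band tails badly.
5. Pool the clean fractions, evaporate with little heat, dry under vacuum and weigh the solid.
6. Confirm that it has three aromatic protons and gives [M−H]⁻ at m/z 349.00. Assign the site of substitution from HSQC and HMBC spectra, because directing effects alone do not prove it.
7. Check by HPLC that the emodin has been removed, since it also fluoresces and could distort your measurements.

The incomplete conversion may mean that your old oleum has absorbed moisture. Check its strength before the next preparation, but there is no need to postpone today's purification.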